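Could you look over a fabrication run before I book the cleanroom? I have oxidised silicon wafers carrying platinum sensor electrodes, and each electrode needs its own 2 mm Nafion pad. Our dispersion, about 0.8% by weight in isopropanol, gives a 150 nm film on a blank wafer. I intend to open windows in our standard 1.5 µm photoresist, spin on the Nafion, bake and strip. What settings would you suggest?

Your dispersion is only about 0.3% solids by volume. Dividing dry thickness by that fraction, 150 nm corresponds to roughly 50 µm of liquid. A 1.5 µm step would probably stay submerged until late in drying, encouraging a continuous sheet that tears or pulls pads away. Start with 15–20 µm resist, so that the walls emerge while the liquid can still separate into wells.

Pattern AZ 4620 to that height on a coupon that includes your smallest pads. Mix one part 5% Nafion with five parts isopropanol, spin at 750–1000 rpm for 3–10 seconds, and cure in a convection oven at 120 °C for 20 minutes. Establish which solvent, soak time and agitation remove the baked resist.

Then measure thickness within the pads, profile their edges for rims, and count missing or bridged pads. If Nafion spans the walls, deposit less before trying thinner resist.

This advice rests on one laboratory's experience at millimetre scale and above. Thin resist is not proven to fail, but a tenfold margin should not be assumed sufficient.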